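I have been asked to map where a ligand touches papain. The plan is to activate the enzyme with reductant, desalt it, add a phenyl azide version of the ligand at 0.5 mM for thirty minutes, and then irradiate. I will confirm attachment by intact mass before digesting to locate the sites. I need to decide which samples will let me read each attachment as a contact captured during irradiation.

I was about to assume that nothing happens until the lamp comes on. But a millimolar azidocoumarin modifies a reduced bacterial peroxiredoxin in an hour or less, with no click reagents. Its adduct fits reagent minus N₂, which is exactly the mass I expect from photolabeling. Attack by the thiol is the probable route, although light could produce that mass too. I cannot say that papain and my phenyl azide behave alike, but a free catalytic cysteine is reason enough to look.

I will therefore prepare reduced papain with photolabel and with vehicle, matching concentration, buffer, bench lighting and total contact time, but skipping irradiation. After desalting, I will search for ligand mass minus 28.01 Da. I will also look below the parent for sulfur loss at −32.06 Da, taking care not to confuse it with dehydroalanine at −34.08 Da. The azide-free ligand will be my scaffold control.

If peaks appear, I can try darkness and a capped thiol, though capping might disturb binding. I will start mapping when the unirradiated sample matches the vehicle.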